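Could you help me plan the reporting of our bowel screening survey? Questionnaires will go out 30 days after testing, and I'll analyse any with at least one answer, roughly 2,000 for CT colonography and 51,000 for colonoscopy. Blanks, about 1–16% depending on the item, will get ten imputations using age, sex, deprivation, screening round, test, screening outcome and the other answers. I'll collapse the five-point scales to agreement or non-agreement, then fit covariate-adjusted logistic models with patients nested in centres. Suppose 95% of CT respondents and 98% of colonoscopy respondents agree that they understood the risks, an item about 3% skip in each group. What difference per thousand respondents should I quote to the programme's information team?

Consider what a participant goes through before ticking this box. She hears about the risks, prepares her bowel, has the test, learns the result and then waits for a questionnaire that comes a month after testing. By then the explanation has faded, and relief or worry may colour her memory. Both groups wait equally long, though, and you are reporting whether people say they understood. The delay would matter much more if you were claiming to measure their knowledge at consent.

Now suppose she skips the item and the model answers for her. Could that create or hide the gap? Only about 30 people per thousand in each group are in her position, and the other 970 keep their own answers. To erase a three-point difference, virtually every CT skipper would have to agree while virtually every colonoscopy skipper did not, which is implausible. Even if skippers in both groups withheld agreement twice as often as those who answered, the gap would move by only about one per thousand. Your imputation also includes the test, so it will not systematically pull the groups together.

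That leaves 950 against 980 per thousand agreeing. The smaller CT group supplies most of the sampling uncertainty, giving a rough 95% interval for the difference of 20 to 40 per thousand, which centre clustering may widen somewhat.

I would quote about 30 fewer per thousand for CT colonography. You could tell the team, "About 950 in every 1,000 CT respondents said they understood the risks, compared with 980 in every 1,000 colonoscopy respondents." If you also supply an adjusted difference, derive it from the model's predicted probabilities and label it as adjusted.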